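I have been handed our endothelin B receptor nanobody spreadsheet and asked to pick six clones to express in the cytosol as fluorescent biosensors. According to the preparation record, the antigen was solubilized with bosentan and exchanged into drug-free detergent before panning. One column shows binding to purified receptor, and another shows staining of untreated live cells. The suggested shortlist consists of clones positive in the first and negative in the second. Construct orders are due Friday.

My sensors need cytoplasmic epitopes, and those negatives do not establish any. Some clones could bind outside only when a drug occupies the pocket, despite the buffer exchange. Before ordering, I will restain the whole panel with vehicle, bosentan itself, an agonist, and two dissimilar antagonists. Each ligand stays at 100 times its Kd or more from preincubation through acquisition, including on receptor-negative controls. Anything that specifically stains intact cells comes off my shortlist. I will choose among the remaining clones only after seeing them bind permeabilized cells.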